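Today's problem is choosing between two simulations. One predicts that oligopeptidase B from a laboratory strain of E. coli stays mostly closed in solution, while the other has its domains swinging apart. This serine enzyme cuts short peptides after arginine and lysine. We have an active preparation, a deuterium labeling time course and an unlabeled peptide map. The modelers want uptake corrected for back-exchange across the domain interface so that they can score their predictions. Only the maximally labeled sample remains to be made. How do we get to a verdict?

The word that should catch your ear is "active." We are about to leave a working protease in denaturant for hours near neutral pH. You might expect 6 M guanidine to stop it instantly, but it can still cut itself, plausibly because molecules that unfold early become food for the rest. A preference for short substrates is no guarantee of safety.

If interface peptides vanish from that control, you cannot correct them individually, and you end up judging the simulations without the regions that distinguish them. Changing the quench or the pepsin step comes too late.

So divide the enzyme while it is folded. To one half, add a tight-binding active-site inhibitor. Try a 13-fold molar excess for 30 minutes at 25 °C, and assay to show that activity is gone. The other half receives only the solvent. Why keep it? A covalent inhibitor can remove the catalytic peptide from its expected mass, and this half supplies that peptide, provided it survives.

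Dilute each into deuterated buffer containing reductant and 6 M deuterated guanidine, at the deuterium fraction of the time course. Allow about three hours at 25 °C. Quench and analyze as you did the samples, say at pH 2.5 with 2 M guanidine and 20 mM DTT.

Now compare intensities with the unlabeled map. Arginine- or lysine-containing peptides that are lost without inhibitor and rescued with it indicate self-cleavage. Loss from both halves suggests incomplete inhibition, aggregation or altered digestion. You can seek new termini in an undeuterated mock control, searched without cleavage restrictions. Shared peptides should agree in centroid. These checks matter because the evidence is qualitative and concerns a single enzyme.

Finally, compute 100 × (m − m0)/(mFD − m0) from the labeled, undeuterated and fully deuterated centroids, using the inhibited mFD for vulnerable peptides. Report anything lacking a control as uncorrected, and score the simulations on the corrected values.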